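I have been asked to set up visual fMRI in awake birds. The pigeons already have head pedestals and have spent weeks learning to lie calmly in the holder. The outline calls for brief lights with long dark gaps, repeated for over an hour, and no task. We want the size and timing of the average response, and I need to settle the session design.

What will a calm pigeon do through all that darkness? It will probably doze with its eyes shut, diluting my average. If I discard those trials, I may have little left. Each light needs to be worth staying awake for.

I will request approval to remove water the night before and return it after scanning. One pump will put about 0.2 ml into a cup at the beak during each 2 s light, and another will empty it 1 s later. Then come 28 s of darkness. The bird need not earn anything.

My instinct is to forbid drinking in a magnet, but a rigid pedestal keeps the skull practically still while the lower jaw moves. Reward activity is the more serious objection. I will log the jaw with a piezoelectric sensor and confine the analysis to the visual entopallium, located in a separate run. Regression cannot split coincident events, so I will report a response to light plus water.

The benefit rests on practical observation. I can check it with light-only probes and an eye camera, adding water-only probes if we need purely visual claims.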